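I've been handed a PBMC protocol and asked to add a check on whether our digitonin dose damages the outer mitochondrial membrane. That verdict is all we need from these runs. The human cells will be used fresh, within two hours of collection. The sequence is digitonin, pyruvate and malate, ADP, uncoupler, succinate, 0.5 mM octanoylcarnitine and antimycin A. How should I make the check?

Freezing injury would ordinarily confuse a membrane test, but these cells will never be frozen. I do notice that fuels are stacked one upon another, and in any such series an addition that inhibits will pull down the readings that follow. Octanoylcarnitine can do that to uncoupled PBMCs, for reasons nobody has established. It may well happen here, and would matter if I were reporting the last plateau as capacity.

My question, though, is settled in the ADP-stimulated state, before octanoylcarnitine enters the chamber. A later injection cannot change readings already taken.

I'll use the standard test and leave the rest of the sequence alone. Once flux on ADP is steady, I'll add 10 µM cytochrome c and compare the rates just before and after. A substantial rise will indicate a leaky outer membrane, while little or none will clear our digitonin dose.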